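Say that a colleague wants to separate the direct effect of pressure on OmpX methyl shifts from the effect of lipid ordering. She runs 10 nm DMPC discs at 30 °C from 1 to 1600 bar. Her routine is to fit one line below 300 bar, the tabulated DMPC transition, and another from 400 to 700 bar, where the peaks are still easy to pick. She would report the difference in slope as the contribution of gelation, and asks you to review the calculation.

Both fitting windows lie on the mostly fluid side of the transition, so their difference does not measure the effect of gelation. OmpX pushes the midpoint in these discs up by about 600 bar. The rough relation P ≈ 60 × (T − 25) + 600 bar, for T from 25 to 35 °C, puts hers near 900 bar. Similar slopes in her two windows would therefore not show that the protein is indifferent to lipid phase.

She should set the boundary from the sample itself. That means collecting proton spectra of loaded and empty discs at 30 °C every 100 bar, pausing 15 minutes at each pressure. The inflection of the sigmoidal loss of acyl-chain intensity gives each midpoint, and the loaded one applies to her shifts.

She can then fit the pressure baseline using points before the loaded sample's drop and extend it through the transition. The departures from that baseline that track the lipid curve are the ones to examine as lipid effects.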